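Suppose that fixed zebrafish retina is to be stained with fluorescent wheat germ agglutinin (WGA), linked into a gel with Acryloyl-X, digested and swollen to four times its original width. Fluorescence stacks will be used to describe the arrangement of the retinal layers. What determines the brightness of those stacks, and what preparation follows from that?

Final label concentration equals starting concentration times the retained fraction, divided by 4³, or 64. Initial brightness says nothing about that fraction. In mouse brain, standard anchoring retains WGA signal poorly.

Dilution is fixed, so target retention. Apply biotinylated WGA, add self-anchoring streptavidin acrylamide before gelation, and supply biotin dye after digestion. This brightens mouse brain, but labs' results differ and retina remains unestablished.

Therefore, compare it with direct staining and a no-WGA control on adjacent sections at equal settings. Adopt it if direct staining is too weak and it clearly exceeds both.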